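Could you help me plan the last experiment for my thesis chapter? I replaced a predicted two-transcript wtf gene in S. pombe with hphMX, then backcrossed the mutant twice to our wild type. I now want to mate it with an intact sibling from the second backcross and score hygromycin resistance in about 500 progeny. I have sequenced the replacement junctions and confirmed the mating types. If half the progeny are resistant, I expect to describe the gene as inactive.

Add a check of the other wtf genes first. A backcross can let a paralog pick up driver sequence by gene conversion and become an antidote. If both siblings inherited it, even a strong driver could give 50% transmission. How often this happens is unknown, so inspect these two strains directly.

1. List the paralogs most similar to your gene's poison, favoring antidote-only copies and including imperfect matches.
2. Amplify them and the target locus from both siblings with primers in unique flanking DNA. Sanger-sequence the complete genes, since a normal band can conceal substitutions.
3. Compare each with the reference, the other sibling and the driver. Examine the last exon, C-terminal residues and repeat counts; a single seven-residue repeat can matter.
4. If anything looks converted, choose a verified stock or delete that locus in both parents. Cross with and without it to establish whether it suppresses.
5. Score your progeny. If transmission remains even, test a single integrated copy in a divergent isolate against an empty vector before writing "inactive." This screen cannot find unrelated suppressors.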